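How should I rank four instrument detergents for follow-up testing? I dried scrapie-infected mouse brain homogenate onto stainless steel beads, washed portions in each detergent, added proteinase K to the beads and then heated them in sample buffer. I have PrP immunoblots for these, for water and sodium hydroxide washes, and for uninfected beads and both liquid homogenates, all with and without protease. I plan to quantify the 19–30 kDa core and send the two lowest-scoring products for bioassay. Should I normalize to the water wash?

Best answer: Water is a sensible reference, but widen your measurement to about 19–35 kDa first. PrP digested while dried on steel can survive as fainter bands at its undigested positions, around 25–35 kDa. If you count only a core that has dropped by 6–8 kDa, a poor detergent could come out on top.

Let the uninfected beads tell you whether unshifted signal counts. They should give clear bands without proteinase K and none with it, showing that sticking to steel does not by itself protect normal PrP. If they retain signal, titrate the enzyme and repeat before ranking anything. Also confirm that digestion clears uninfected homogenate and shifts infected homogenate, and that water-washed infected beads show PrP both with and without it.

Then count all surviving PrP bands as contamination, comparing equal bead amounts against the water and hydroxide washes. Evidence for the unshifted pattern is narrow and qualitative, so check your water lanes to see how your system behaves, and treat close scores as ties. Products giving blank lanes still need that bioassay.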